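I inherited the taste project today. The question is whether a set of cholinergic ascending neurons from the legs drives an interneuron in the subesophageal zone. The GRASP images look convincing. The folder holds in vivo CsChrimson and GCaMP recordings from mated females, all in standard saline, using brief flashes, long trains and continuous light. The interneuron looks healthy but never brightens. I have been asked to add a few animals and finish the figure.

More animals in the same bath would probably just repeat the ambiguity. These brains have their inhibitory circuits running, which could hold a healthy interneuron quiet through all three light protocols. I need to lift that inhibition before writing a negative caption.

I'll stay with mated females and center the field on the dendrites where the GRASP signal lies, since the axon could miss an effect. After a saline recording, I'll switch to 150 µM picrotoxin with 50 µM CGP54626, wait 15 minutes, and replay the same trains with the drugs still on. I'll try 300 µM picrotoxin in that mixture too. The recipe was worked out for a different connection, so I can't assume the lower dose is enough.

My biggest worry is fooling myself with the spontaneous bursts that follow. I'll set up siblings without the CsChrimson driver, drug them identically, and believe only rises that follow light onset reliably.

If those appear in experimental flies alone, I can claim a suppressed functional pathway, without saying it is direct or where the inhibition acts. If nothing appears, I'll write "inconclusive." The saline panel stays either way.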